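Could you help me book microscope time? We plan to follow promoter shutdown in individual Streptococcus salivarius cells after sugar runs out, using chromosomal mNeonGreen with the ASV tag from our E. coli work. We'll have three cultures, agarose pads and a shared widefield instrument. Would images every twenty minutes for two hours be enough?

Your timetable rests on a tag behaving as it did in another species. After such a move, both decay and starting brightness can change, and one is a poor guide to the other. You could spend every session photographing cells too faint to show any decline.

I suspect this because, in S. pyogenes, single-copy mNeonGreen-ASV is barely visible by widefield. The reason is unknown. LDD, often regarded as stable, keeps those cells visible and sheds roughly half its signal in the three hours after translation is blocked.

So book a pilot first. Compare growing ASV, LDD, untagged and promoterless strains, all integrated at one site, then block translation and measure decay in those you can see. If LDD behaves as it does in S. pyogenes, use it, and book images during growth, at arrest and hourly for four hours.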